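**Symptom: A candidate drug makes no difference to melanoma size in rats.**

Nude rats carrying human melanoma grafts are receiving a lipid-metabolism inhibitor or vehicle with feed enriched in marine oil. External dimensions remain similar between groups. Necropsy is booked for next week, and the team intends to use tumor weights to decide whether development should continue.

Make living cancer tissue the deciding measurement. A responding graft may stay large and heavy because liquid, necrosis or stroma occupies the space left by dying cells. Evidence for this is limited and comes from carcinomas, so check whether composition differs between your groups.

Collect the grafts after the same dosing period. Record their weights before and after halving and draining them uniformly. Embed complete cross-sections and sample at least three evenly spaced levels. Melanomas usually lack keratin, so identify the cancer with a validated human-specific marker and a nuclear stain. Map necrosis on neighboring H&E slides.

Have a blinded analyst score whole scans at fixed thresholds, accepting only marker-positive cells with intact nuclei in non-necrotic regions. Retain torn specimens, since they may be the best responders.

For each rat, calculate burden as drained weight × viable cancer-cell area ÷ total tissue area. The denominator includes necrosis and stroma but excludes skin, tears and emptied cavities. Compare burden between groups, reporting viable fraction and drained weight alongside it.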